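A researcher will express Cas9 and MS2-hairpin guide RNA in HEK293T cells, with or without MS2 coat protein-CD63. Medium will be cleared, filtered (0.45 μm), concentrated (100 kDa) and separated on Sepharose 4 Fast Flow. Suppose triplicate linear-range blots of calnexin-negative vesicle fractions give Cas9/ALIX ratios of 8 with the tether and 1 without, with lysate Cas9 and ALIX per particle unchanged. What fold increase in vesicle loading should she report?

Let's start with what the blot sees, which is all the Cas9 in those fractions, whether vesicle-associated or not. ALIX per particle is unchanged, so our denominator is a fair proxy for particle number. Lysate Cas9 is unchanged too, so we aren't just looking at higher expression.

Could free Cas9 supply the signal? Cas9 with its guide is roughly 200 kDa, so the 100 kDa concentrator will retain it. But it then enters the pores of Sepharose 4 Fast Flow and elutes well after the vesicles. Small aggregates that pass the filter could run with vesicles, and the absence of calnexin doesn't exclude them. So let's imagine the tether loaded nothing. We have the same Cas9, guide, expression level and purification in both arms, so we would expect similar carryover and a ratio near one. To get eight, the tether would have to generate a large amount of nonvesicular Cas9 of vesicle size. That is much less likely than a CD63 anchor recruiting it into vesicles as designed.

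Shared background could still affect the number. If we call it b, the true enrichment is (8 − b)/(1 − b). An illustrative b of 0.2 gives nearly ten, so common contamination would make our estimate conservative. Nothing here suggests that it is large, and we have no basis for applying a correction.

She should report an approximately eightfold increase in vesicle-associated Cas9 with the tether, normalised to ALIX, which here also means about eightfold per particle on average. Protease protection with and without detergent would be needed only to claim specifically that the Cas9 is inside the lumen.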